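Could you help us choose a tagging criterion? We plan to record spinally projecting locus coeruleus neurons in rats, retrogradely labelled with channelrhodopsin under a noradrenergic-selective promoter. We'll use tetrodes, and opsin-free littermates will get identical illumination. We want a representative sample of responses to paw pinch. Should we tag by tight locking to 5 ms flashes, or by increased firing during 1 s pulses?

Most people would worry about heating during a whole second of light, but your opsin-free littermates will expose that if it occurs.

I'd look harder at the first option, which rejects candidates outright for lacking one expected trait. When some true cases lack that trait, they disappear together and unnoticed. In bacterial sequencing, the program Clair3 labels certain real mutations as mixed, for unknown reasons, and its strict mode then silently deletes them.

Your vulnerable class is weakly expressing neurons, and here we know why they fail. Latency and jitter largely reflect photocurrent size, and retrograde labelling gives small currents. Tight locking could cost you a third to a half of light-excited units, leaving strong expressers to speak for the whole pathway.

Take the second option, and count units as tagged even if only long pulses excite them. Activating these cells appears to inhibit untransduced neighbours, making indirect excitation unlikely. Begin with ten to twenty pulses at about 20 mW, separated by 15–20 s. Require matching waveforms and a consistent rise against the preceding second, at p < 0.01 by paired permutation. Experience elsewhere is mixed, so check that the opsin stays within dopamine β-hydroxylase-positive cells, and try spinal collision tests on a few slow responders.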